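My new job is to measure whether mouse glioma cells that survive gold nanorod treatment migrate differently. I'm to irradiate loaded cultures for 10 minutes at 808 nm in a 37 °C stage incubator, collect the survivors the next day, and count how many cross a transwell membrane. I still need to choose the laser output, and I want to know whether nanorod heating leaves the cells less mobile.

The obvious start is a power that spares cells on the bench and hardly warms their medium. But such power harms some mouse glioma cultures at 37 °C without nanorods, even when bench warming is only about 2 °C. I could end up studying survivors of laser injury.

Instead, I'll expose nanorod-free wells to increasing powers inside the stage incubator, for 10 minutes each, and check next-day viability against unexposed neighbours. I'll generate my survivors below the power where viability first slips, and put laser-only cells through every migration assay.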